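Growth-inhibition assays rank vaccines by how well antibodies from immunised rabbits suppress a parasite. For unknown reasons, an identical vaccine can give different potencies in different cohorts. Comparing a new group with archived serum can thus create or hide a difference, however carefully both are measured.

Vesicle fusion assays have a comparable weakness. Their fluorescence can depend on which of two populations carries which probes, possibly in part through dye transfer, and replicates don't reveal it. In each case, precision is judged with an influential circumstance held constant.

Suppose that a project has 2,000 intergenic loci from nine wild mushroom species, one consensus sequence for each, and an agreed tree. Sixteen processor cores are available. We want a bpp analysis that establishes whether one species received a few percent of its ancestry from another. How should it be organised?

Any single analysis fixes a sample and a setup, and its error bars cover neither choice. The species set resembles the cohort, and the gene-flow model resembles the probe arrangement, so either acceptance or rejection could look falsely secure. Unlike the vaccine case, there is no known control that removes the problem.

With single-sequence exon data, changing species or other modelled events can reverse a decisive verdict on weak introgression. For intergenic loci this is a suspicion, to be checked as follows.

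1. Start nine-species runs on random halves of the loci.
2. Identify major gene flow elsewhere, including between ancestors and sisters.
3. Test triplets, and sets of about five containing those lineages.
4. Fit intermediate and full sets with and without the major events.
5. Claim introgression only if Bayes factors consistently exceed 100. Record conflicts as unresolved.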